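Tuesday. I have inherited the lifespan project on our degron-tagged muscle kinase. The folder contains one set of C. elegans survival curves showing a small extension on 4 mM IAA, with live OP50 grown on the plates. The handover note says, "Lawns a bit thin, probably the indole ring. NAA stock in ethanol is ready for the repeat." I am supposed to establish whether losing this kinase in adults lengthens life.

These curves come from worms eating whatever grew on their agar, so the extension could be dietary restriction. I shouldn't expect that NAA stock to help. At 4 mM, both ethanol-dissolved acids seem worse for lawns than the salt K-NAA in water, so dropping the indole isn't enough. That rests on little evidence, so I'll compare identically seeded plates myself.

I'll pilot survival on aqueous K-NAA against plain agar, and on IAA against matched ethanol, with untagged animals on all four. I need both because their phenotypes can disagree and neither is reliably superior.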